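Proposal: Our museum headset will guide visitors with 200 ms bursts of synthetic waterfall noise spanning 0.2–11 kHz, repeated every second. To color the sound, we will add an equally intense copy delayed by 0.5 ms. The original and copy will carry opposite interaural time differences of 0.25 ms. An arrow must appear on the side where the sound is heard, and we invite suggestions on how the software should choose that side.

Review: The software must assign one direction to a mixture whose cues vary with frequency and from moment to moment. Whenever a signal overlaps its own copy, some frequencies cancel and others reinforce, differently at each receiver. A single band can then misrepresent the whole, and a time average can conceal the moments that count most.

Here the receivers are the ears. A conventional routine would find long-term phase neutral, consult levels at 500–750 Hz, and see roughly 8 dB or more favoring the copy. Its arrow would probably point the wrong way. With flat noise over headphones at these settings, people mostly hear the original's side, although your waterfall and headset need their own check.

Level differences pull toward the lag when they agree across frequency, as when the delay equals the interaural time difference. When they alternate, the lead wins. Even the overlap favors it, plausibly because hearing emphasizes timing during envelope rises within each band.

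I recommend computing the gains at every frequency f, using 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, with D = 0.5 ms and T = 0.25 ms. The stronger ear alternates, so provisionally put the arrow on the original's side. Before fixing that rule, have volunteers report the side with the arrow hidden, using both mirror-image arrangements.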